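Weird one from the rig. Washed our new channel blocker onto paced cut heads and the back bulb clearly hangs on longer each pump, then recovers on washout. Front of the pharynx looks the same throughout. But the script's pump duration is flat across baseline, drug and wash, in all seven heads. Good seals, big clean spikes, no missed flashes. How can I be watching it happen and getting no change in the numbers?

Your script is probably timing the front of the pharynx. Pump duration is usually measured from the E spike to the big R spike, R1, which marks repolarisation of the corpus. The terminal bulb repolarises slightly later, producing the much smaller R2, also called r. If your blocker delays only the bulb, E to R1 stays flat, just as you found. Evidence for blockers acting this way is mixed, so confirm it for yours.

You can test this on the recordings you already have. For each head, average 30 to 50 pumps from baseline, drug and wash, aligned on R1, and overlay them with the gain turned up. Look for a small deflection of the same polarity as R1 that moves later in drug and returns on washout. Extend the window to the next flash and use minimally filtered data. Check single sweeps too, because a variable R2 will smear out in an average. Mark R2 by hand, blind to condition, since software detects it unreliably. Report E to R2 and R1 to R2 alongside E to R1, and compare conditions with each head as one replicate.

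If R2 shrinks or vanishes in drug, repolarisation may have become too gradual to make a spike, since the EPG roughly follows the rate of voltage change. Score those events as undetectable, never substituting R1, and take the timing from video. Report the scorable fraction in each condition, since unequal losses can bias the comparison. If R2 stays sharp and on time, the bulb may be repolarising normally but relaxing slowly, which points towards calcium handling or the contractile machinery.

While the traces are up, overlay the script's markers to confirm it hasn't locked onto the light artefacts. A duration that equals your flash length with almost no jitter would give that away.

On the next run, film at 100 to 200 frames per second, using the flash to synchronise video and trace, and make kymographs through the corpus and grinder. That gives you a contraction time for each region whatever R2 does. Grinder movement from onset to maximal displacement corresponds to E to R2. Keep the flashes brief and far enough apart for the bulb to relax fully, say 10 to 35 ms at 1 Hz, since fast pacing can shrink duration differences.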